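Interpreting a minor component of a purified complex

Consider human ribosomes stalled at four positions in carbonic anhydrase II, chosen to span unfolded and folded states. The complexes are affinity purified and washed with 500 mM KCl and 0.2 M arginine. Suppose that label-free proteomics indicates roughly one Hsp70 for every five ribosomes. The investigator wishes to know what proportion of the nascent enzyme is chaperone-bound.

One fifth is not a safe lower limit. This wash can detach the 40S, leaving bridge proteins such as eL24 free to resemble Hsp70 substrates, although that mechanism is inferred.

Three checks are needed. Normalise iBAQ abundances to the large-subunit mean; scarce 40S proteins and recovered eIF6 indicate an open interface. Compare the four lengths, since chain binding should change with folding. Finally, locate Hsp70 by crosslinking mass spectrometry. Unchanging occupancy and exclusively ribosomal links suggest background, so long as the chain gives other links, for example to uL29.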